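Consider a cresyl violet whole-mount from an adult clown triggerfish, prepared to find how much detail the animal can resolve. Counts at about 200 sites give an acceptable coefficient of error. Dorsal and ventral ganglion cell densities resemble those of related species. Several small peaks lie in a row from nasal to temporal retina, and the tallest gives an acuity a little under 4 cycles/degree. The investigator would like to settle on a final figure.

Most people would first recount the peaks on a tighter grid. That helps when a narrow summit falls between sites, but it cannot find cells that never took up dye. Triggerfish vitreous is thick and can adhere most firmly along the central meridian, leaving the streak understained. The streak may then fragment and lose half to two thirds of its apparent peak, while peripheral counts and sampling error look respectable.

Examine the slide first. If the row of peaks or its gaps is paler than the dorsal and ventral retina, withhold the figure, which is not even an upper limit. Dissect a spare retina, remove the gel thoroughly while sparing the cell layer, and verify uniform staining. The link between gel and false gaps is partly inferred, so believe gaps that return in clean mounts.

Only then map the retina and halve the grid size at the peak. With peak density D in cells/mm² and lens radius r in millimetres, calculate a = arctan(1/(2.55r)) in degrees. Acuity is √D/(2a) cycles/degree.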